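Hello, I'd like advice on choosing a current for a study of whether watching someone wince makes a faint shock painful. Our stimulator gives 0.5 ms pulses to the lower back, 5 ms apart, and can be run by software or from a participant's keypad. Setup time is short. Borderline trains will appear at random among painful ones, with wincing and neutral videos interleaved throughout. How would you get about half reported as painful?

Threshold drift is the familiar concern, but interleaving exposes both videos to it equally.

Your schedule favours the keypad, which is faster than a staircase. That means measuring while people command the stimulus and testing when they don't. Command and predictability probably make a stimulus milder, so the chosen current would be too high for your task. Both videos could then yield mostly painful reports, leaving less room for wincing to add any.

Use the keypad, but expect an overshoot that can survive both a subthreshold target and a shortened train, even when people recalibrate between blocks. With a neutral video playing, have them set five pulses to −5 or lower, on a −50 to +50 scale with threshold at zero. Use seven pulses for painful trials and at most three for borderline ones. Pilot the real sequence, averaging the proportion painful across videos. If it's well above half, try two pulses or −10, and confirm these unproven adjustments in another pilot.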